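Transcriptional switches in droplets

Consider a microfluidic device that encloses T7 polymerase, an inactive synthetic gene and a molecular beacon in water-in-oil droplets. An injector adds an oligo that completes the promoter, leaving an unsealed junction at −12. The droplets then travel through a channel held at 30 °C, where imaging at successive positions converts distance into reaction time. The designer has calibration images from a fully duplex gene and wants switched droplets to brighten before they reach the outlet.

The residence time required depends on which promoter strand is interrupted. One might preserve the template strand because the enzyme reads it. At −12, however, a template nick is well tolerated, whereas a non-template nick makes an RNA-driven response take approximately twice as long. At fixed flow, the latter design could need about double the channel length.

The fast construct therefore has three parts. An uninterrupted non-template strand carries a docking arm, the promoter and the transcribed region. A shorter template strand covers the transcribed region and extends to a 3′ end at −12. The injected oligo, supplied at one or more copies per gene, anchors to the arm and provides the remaining template bases. The reverse construction is appropriate only when slower transcription is the aim.

Because the ratio is inferred from few constructs, it should be checked in the device. Both constructions are compared with intact and activator-free droplets, using an identical transcript and enzyme batch. Images near the injector give onset and early slope, whereas outlet images may hide the difference if the beacon has saturated.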